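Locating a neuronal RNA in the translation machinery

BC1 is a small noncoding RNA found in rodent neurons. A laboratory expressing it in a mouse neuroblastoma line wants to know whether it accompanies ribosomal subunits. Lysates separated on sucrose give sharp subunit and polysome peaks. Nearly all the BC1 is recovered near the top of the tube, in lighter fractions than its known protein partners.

Separation from partners suggests dissociation during handling, which mild fixation may not prevent. Treat cells with about 2% formaldehyde for 10 minutes at room temperature, quench with glycine, and sonicate on ice in lysis buffer. Fixed polysomes withstand sonication. Because this dose is not established for every RNA, test 0, 0.5, 1 and 2% and one higher concentration. Calculate BC1 signal at 40S and heavier as a share of its total, and increase the dose until that share levels off, stepping back if lysis becomes inefficient. Accept the wider peaks, since retention of the RNA decides the dose.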